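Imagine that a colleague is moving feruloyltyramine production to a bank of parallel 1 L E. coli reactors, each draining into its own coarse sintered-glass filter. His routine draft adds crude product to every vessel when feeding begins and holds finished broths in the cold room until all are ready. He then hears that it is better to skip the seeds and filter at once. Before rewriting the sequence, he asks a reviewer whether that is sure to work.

It is the best starting choice, but it is not certain, because the link between seeds and clogging has little evidence behind it and broth age or cell debris could be responsible instead.

His draft still needs changing. He should expect seeds to remove the spike in dissolved product and worsen filtration, while leaving the early drop in respiration in place and adding no titer. Holding broth at 4 °C for more than a couple of days can also make it filter poorly. His parallel vessels make the seeding question easy to check.

1. Prepare two matched cultures in glucose-fed M9 at pH 7, with dissolved oxygen above 30%. Induce with IPTG, express overnight at 16 °C, and begin production at 28 °C from an OD600 near 70.
2. Feed both with ferulic acid at about 5 mM/h and a 10% molar excess of tyramine. At feed start, give just one of them seeds at about 5% of the expected final product.
3. Keep feeding through the early CO2 dip. The unseeded culture should recover within about five hours.
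4. Dilute whole broth in 0.1 M CAPS at pH 11 and measure total product by HPLC, subtracting the added seeds.
5. When product levels off and respiration fades, harvest both together. Immediately time equal volumes through identical 16–40 µm filters under the same vacuum, so that storage cannot explain a difference.
6. Wash each full batch's cake once or twice with 30–50 mL of 2% HCl, and dry it.

If only the seeded broth is slow, he should stay unseeded. If both run freely, he should seed only for a gain in titer. If both clog, he should test earlier harvest or another separation method. Meanwhile, he should program the other vessels to run without seeds and filter each as it finishes.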